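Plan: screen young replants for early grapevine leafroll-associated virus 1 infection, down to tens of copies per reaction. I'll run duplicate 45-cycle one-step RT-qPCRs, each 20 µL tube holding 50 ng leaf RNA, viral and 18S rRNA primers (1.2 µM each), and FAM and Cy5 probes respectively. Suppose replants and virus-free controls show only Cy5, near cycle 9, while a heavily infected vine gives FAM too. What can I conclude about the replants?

FAM fluorescence reports cleavage of the viral probe, which requires both viral template and a reaction still able to amplify it. Cy5 near cycle 9 shows that the chemistry worked early, but tens of viral copies would not emerge until roughly cycles 33 to 37.

The question is whether 18S amplification spoils the tube in between. With limiting control primers it might matter little, but here a target roughly ten million times more abundant has a full 1.2 µM of each primer. It will plateau around the mid to late teens, consuming nucleotides and accumulating pyrophosphate and double-stranded product that ties up polymerase. A scarce viral target must then amplify for about twenty more cycles in that mixture, so serious delay or complete dropout is likely.

The heavily infected vine offers little reassurance, because its viral target needs far fewer cycles to appear. An uninfected replant would show early Cy5 and no FAM, and a lightly infected one would probably look identical.

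The replants therefore contain amplifiable RNA and probably lack a heavy viral load in the sampled leaves, but early infection has not been excluded. They should be retested with the viral and 18S assays in separate tubes. If a duplex is essential, the 18S primers should be titrated down, starting around 50 nM, or replaced with primers for a less abundant plant transcript. Before negatives are trusted, tens of copies of viral RNA spiked into 50 ng of virus-free leaf RNA should be detected as reliably in duplex as alone.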